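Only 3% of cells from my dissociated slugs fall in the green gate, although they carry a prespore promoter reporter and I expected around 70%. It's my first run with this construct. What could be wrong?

Most likely either few of your transformants express the reporter, or your gate misses dim positives. Looking at intact slugs under a fluorescence microscope should tell you which.

Scattered bright cells suggest a mixed population or plasmid loss, so maintain selection until starvation and screen several clones, or use an integrating vector. If your reporter is mNeonGreen, alone or last in a fusion, its free C terminus may also leave most slug cells dark. This may not hold in every lab, so check against the yellow protein Achilles under the same promoter.

If the rear three quarters glow evenly, suspect the cytometry. Overlay untransformed slug cells, since a small shift of the main peak means your gain or gate needs adjusting. Also check that you're not discarding prespore cells as clumps. Pass slugs through a 23-gauge needle in cold KK2 with 20 mM EDTA before filtering.

If they're almost dark, try older slugs, at 16 to 18 hours, and sequence the promoter and reporter junction. An established pspA-GFP strain makes a good positive control.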